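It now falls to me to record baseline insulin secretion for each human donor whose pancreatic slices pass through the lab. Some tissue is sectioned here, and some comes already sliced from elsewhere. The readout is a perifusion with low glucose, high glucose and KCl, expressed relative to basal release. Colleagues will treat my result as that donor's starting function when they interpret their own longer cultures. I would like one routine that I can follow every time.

First, every batch gets about a day of recovery in culture. The 24-hour clock starts at sectioning for our own slices and at delivery for the others. Testing straight away would catch the tissue while its glucose response is temporarily muted by cutting, and probably by travel. Ordinary preincubation and washout seem too short to lift that effect, so I would be handing everyone a low reference that makes their cultures look unduly good.

Oxygen has to reach the slice centers during the wait. I will use coated dishes with gas-permeable bottoms, kept humidified at 30 °C, and renew the medium and its protease inhibitors every 8–12 hours. Afterward, I still need the 60–90 minute low-glucose preincubation and the 90-minute flush before sampling. My reported value will be the area under the curve of insulin divided by its basal average, for comparison within that donor.

This timing rests on little evidence, so I will test it by splitting consecutive slices between immediate and rested runs. Anyone studying acute injury or matching older same-day records will still want the immediate measurement.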